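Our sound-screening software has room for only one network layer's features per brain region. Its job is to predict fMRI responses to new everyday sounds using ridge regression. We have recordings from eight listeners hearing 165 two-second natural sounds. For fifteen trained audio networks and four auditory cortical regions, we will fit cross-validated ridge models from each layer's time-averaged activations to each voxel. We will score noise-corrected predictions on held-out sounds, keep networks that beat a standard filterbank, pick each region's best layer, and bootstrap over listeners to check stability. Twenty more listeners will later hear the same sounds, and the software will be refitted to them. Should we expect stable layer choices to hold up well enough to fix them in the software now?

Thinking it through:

Each score measures how well a layer predicts voxel responses to sounds left out of the fit. Fixing a layer requires that advantage to carry over to other people and other everyday sounds. Is anything likely to break along the way?

Eight listeners is a small sample, so could one unusual person decide the winner? Resampling listeners should expose that, since any one person is absent from about a third of the resamples. A choice that stays stable is therefore unlikely to depend on one individual. The later refit also estimates fresh voxel weights, so only the regional preference for a feature set has to transfer, and the broad organisation of auditory cortex is shared across people.

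What about choosing among so many layers in fifteen networks? The winning score will be slightly optimistic, because some of its lead is luck. But luck mainly reorders candidates that are nearly tied, and neighbouring layers carry heavily overlapping information. Picking the true runner-up would cost little accuracy. Could noise correction distort the ranking? Within a voxel, competing layers share the same response reliability, so that adjustment rescales them together. Time averaging also seems harmless, since the blood-flow response is slower than a two-second clip.

Reusing the same 165 sounds gives me the longest pause. Neither the bootstrap nor the twenty new listeners will provide an independent sample of sounds. Does that undermine the choice? The layers are already judged on held-out sounds, and those are natural sounds of the kind the software is meant to handle. A different collection might swap close competitors, but I see no reason for it to turn a consistently strong layer into a poor one.

Yes, I would expect stable choices to hold up, and I am fairly confident that they will remain best or close to best after refitting. Go ahead as planned and fix the layers that pass the filterbank comparison and the stability check.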